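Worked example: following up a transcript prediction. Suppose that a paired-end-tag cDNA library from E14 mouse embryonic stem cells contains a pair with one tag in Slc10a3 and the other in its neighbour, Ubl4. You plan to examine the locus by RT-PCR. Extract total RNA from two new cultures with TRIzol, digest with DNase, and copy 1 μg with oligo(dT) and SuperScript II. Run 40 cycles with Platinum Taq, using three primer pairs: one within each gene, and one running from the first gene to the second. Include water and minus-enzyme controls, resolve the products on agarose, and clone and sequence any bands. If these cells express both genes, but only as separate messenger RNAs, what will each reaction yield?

Oligo(dT) primes reverse transcription from poly(A) tails, so each messenger RNA is copied into its own cDNA. PCR then amplifies exponentially only when both primer sites lie on one continuous template. If the sites are on separate molecules, each primer is extended only linearly, which gives no visible band.

Could 40 cycles bring up a false link between the genes? Genomic DNA carries both sites, but it has been digested, and any residue would reveal itself in the minus-enzyme reaction. Reverse transcriptase can also switch templates, but this is rare and favoured by shared sequence, and nothing here suggests such a match. Being neighbours on the chromosome does not keep two finished messages together in the tube. Neither possibility changes the prediction.

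The Slc10a3 pair will give a band of the predicted cDNA size from both cultures, and so will the Ubl4 pair. Their cloned sequences will match the respective genes, with introns removed wherever the primers span them. The pair running from Slc10a3 to Ubl4 will give no specific product, and any faint primer-dimer or misprimed band will lack a sequence joining the genes. The water and minus-enzyme controls will be blank.

You would report that both genes are expressed and that the joined transcript suggested by the tag pair was not detected.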